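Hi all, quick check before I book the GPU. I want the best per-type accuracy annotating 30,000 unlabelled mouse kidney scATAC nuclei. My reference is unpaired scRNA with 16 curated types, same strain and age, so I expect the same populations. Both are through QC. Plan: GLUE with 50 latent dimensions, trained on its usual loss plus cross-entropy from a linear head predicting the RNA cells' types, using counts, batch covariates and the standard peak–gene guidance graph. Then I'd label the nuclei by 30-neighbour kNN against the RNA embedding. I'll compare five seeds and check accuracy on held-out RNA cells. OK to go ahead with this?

Your 30,000 nuclei will be very unevenly divided. Proximal tubule may supply half, while a type at 0.5% supplies 150, yet each counts equally toward per-type accuracy. Thirty neighbours is reasonable for types with a hundred or more reference cells, and becomes a serious handicap only near a few dozen. Matching strain and age makes wholly missing populations less likely, although cell dissociation and nuclear isolation can recover quite different proportions. Fifty dimensions is ample for 16 types.

The larger imbalance is in supervision. Every RNA training cell receives a label gradient, and no nucleus does. Cross-entropy starts near ln 16, or 2.8, which is substantial beside reconstruction losses averaged per feature. GLUE has separate encoders, so the head can pull similar RNA types apart using distinctions that the ATAC encoder, seeing only a few percent of peaks per nucleus, cannot reproduce. The guidance graph encourages correct correspondence, but the adversary asks only that the distributions overlap. Sharper RNA clusters could therefore help, or could leave nuclei between clusters or pushed into the wrong one, especially among neighbouring tubule segments.

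Your checks cannot distinguish those outcomes. Held-out RNA cells pass through the very encoder that was trained to separate their types, so they can score almost perfectly while transfer is poor. Five seeds reveal random variation, but all five may share the same misalignment. The evidence has to come from the nuclei.

Book the GPU, with one added comparison: run the same seeds without the head, and score both versions against ATAC-only clusters identified by accessibility at established markers such as Slc34a1, Slc12a1, Slc12a3, Aqp2 and Nphs1. Those identities are imperfect, but they do not depend on either alignment. Keep the head if it improves agreement, averaged equally over the identifiable types, by more than the spread between seeds. Otherwise, take your labels from plain GLUE.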